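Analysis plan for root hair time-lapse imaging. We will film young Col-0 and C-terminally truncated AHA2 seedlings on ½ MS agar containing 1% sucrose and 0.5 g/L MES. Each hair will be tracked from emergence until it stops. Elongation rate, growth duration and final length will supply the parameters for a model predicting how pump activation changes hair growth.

We will also film same-age seedlings on 10 mM MES, matching potassium and starting pH (5.7). Truncation lines acidify standard medium, where their hairs start faster, stop roughly 100 minutes sooner and end shorter than wild type. Under strong buffering they end longer. Fitting standard plates alone would build the medium's effect into the pump parameters.

Each parameter will be estimated per medium and tested for a genotype-by-buffer interaction using seedling means. Wherever the genotype effect shrinks or reverses, the model will carry separate values for the two media.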